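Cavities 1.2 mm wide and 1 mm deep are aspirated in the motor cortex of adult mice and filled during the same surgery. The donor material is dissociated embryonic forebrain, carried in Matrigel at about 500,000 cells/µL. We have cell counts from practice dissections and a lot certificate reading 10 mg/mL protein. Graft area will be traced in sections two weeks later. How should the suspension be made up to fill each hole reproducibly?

This gel will have a floor, walls and tightly packed contents. The usual firm-gel minimum of 3-4 mg/mL takes no account of such support.

Traced area reflects cells that both stayed and spread. Staying requires only that the mix set, while spreading may be easier in softer matrix. This untested reasoning suggests that extra Matrigel buys no safety. In practice, Matrigel-to-medium ratios of 1:2 or 1:3 tend to give erratic grafts with border gaps. At 1:5, grafts tend to be smaller, though possibly better vascularized.

Start between them, at 1:4. Protein is then 10 × 1/(1 + 4) = 2 mg/mL, which still sets here. The volume follows from the cylinder: π × 0.6² × 1 = 1.13 µL, plus about 0.5 µL for absorption. Rinse until bleeding ends, deliver the cold suspension, and wait 10-30 minutes before coverslipping.

Evidence is thin and laboratories disagree, so pilot 1:3, 1:4 and 1:5. At two weeks, compare area, variability, gaps and evenness, then check vessel density against the opposite hemisphere.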